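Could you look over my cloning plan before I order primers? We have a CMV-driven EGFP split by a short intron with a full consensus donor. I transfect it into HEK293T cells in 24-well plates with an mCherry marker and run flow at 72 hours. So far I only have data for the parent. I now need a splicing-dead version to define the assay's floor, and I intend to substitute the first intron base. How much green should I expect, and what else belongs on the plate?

A cell scores positive once its many plasmid copies together yield enough spliced message to cross your gate, so inefficient splicing can suffice. Your consensus flanks probably also maintain U1 pairing despite one mismatch. Expect your proposed mutant to give a large green population, perhaps near the parent's, although the same change would cripple a natural gene. Substituting only the second base has the same problem.

Here is what I would do.

1. Change both of the first two intron bases for your dark control. This is the decision that matters most.
2. Build a backup that combines one donor change with a flank moved away from consensus, either the last exon base or intron positions three to six. Make sure any exon change preserves the protein.
3. Transfect these alongside both single mutants and the parent, all with mCherry, and include an mCherry-only well.
4. Apply one GFP gate to the mCherry-positive cells, and report intensity as well as percent positive, which can saturate.
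5. Keep a two-hit construct that matches the mCherry-only background.

The evidence covers just one intron in two cell lines, so let this plate confirm it for yours.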